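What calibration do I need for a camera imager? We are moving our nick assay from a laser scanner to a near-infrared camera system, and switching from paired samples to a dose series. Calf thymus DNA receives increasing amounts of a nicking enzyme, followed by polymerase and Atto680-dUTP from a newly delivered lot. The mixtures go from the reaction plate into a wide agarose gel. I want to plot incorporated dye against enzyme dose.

Most people would start with a dye standard curve, but that converts contaminant fluorescence into apparent incorporation too. Some Atto680-dUTP lots contain impurities that comigrate with genomic DNA, and a camera records them just as a scanner does.

Put every reaction through a P30 gel-filtration spin column first, then load it beside your standards and normalize to recovered DNA. Test the new lot by imaging no-DNA and no-polymerase reactions, both purified and unpurified. Drop the columns only if the unpurified controls are negligible next to your faintest sample.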